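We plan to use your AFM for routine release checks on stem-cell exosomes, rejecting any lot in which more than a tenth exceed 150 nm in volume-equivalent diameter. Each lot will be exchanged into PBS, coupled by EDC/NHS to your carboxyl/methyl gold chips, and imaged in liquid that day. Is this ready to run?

Competing buffer amines often spoil this coupling, but the exchange into PBS takes care of them. What concerns me is that the test sees only those delicate particles that attach and remain intact. A mounting step that damages or sorts by size can remove the very class being screened for.

These chips flatten exosomes, probably by hydrophobic contact and direct anchoring, and roughly halve their volume-equivalent diameter, possibly through rupture or selective capture. An oversized lot could therefore pass.

Please change the support before starting, because volume correction cannot restore the large vesicles. Poly-L-lysine/glutaraldehyde mica, polycation notwithstanding, retains more and keeps them taller. Coat fresh mica with 0.01% poly-L-lysine and then 0.2% glutaraldehyde before adding vesicles, with 30 minutes and a PBS rinse at each stage. The supporting evidence is modest, and mica may miss the largest vesicles too. Before releasing anything, confirm that it fails a lot that electron microscopy shows to be oversized.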